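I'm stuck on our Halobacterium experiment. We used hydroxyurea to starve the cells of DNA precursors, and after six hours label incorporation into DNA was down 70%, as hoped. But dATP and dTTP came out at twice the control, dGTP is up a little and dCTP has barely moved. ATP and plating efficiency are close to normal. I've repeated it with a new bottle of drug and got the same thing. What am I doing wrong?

Probably nothing. Your results suggest that hydroxyurea isn't starving these cells of precursors. My best bet is that it slows replication another way while dNTP synthesis continues, so unused dNTPs accumulate. They needn't all rise, so flat dCTP fits, but this response varies between organisms and needs checking in yours. The repeat, normal ATP and good plating argue against bad drug or general poisoning.

Two other explanations are worth testing:

- Your label may be diluted. If it enters through dTTP, doubling that pool could halve its specific activity, explaining much of the 70% drop. Measure total DNA accumulation with a fluorescent dye, and switch to that readout if the two disagree.
- The pools may have dipped and rebounded as cells made more ribonucleotide reductase. If so, a shorter exposure should give you the starvation you wanted.

One experiment separates these. Sample dNTPs, incorporation and total DNA at 0, 15 and 60 minutes and six hours, following DNA for a full doubling. Include aphidicolin, starting around 10 to 20 µg/mL, to show what a direct polymerase block does to the pools. Keep any washes at growth medium salinity to prevent lysis.

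If DNA accumulation slows without any pool falling, stop using hydroxyurea for starvation here. Halobacterium encodes a B12-dependent reductase, a class generally less sensitive to it. Withdrawing thymidine from an auxotroph would limit precursors more directly, while aphidicolin will do if you only need replication stopped.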